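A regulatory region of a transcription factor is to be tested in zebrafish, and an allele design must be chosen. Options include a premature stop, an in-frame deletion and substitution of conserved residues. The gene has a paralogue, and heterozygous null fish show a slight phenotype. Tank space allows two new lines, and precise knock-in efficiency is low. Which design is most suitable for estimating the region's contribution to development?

I would make an in-frame deletion. It removes the region while keeping the rest of the protein under native control, and it needs no knock-in. A premature stop also removes everything downstream and can trigger nonsense-mediated decay, which may upregulate the paralogue and mask the phenotype. Substitutions are better once you know the key residues, particularly if base editing can reach them.

Use both slots for independent deletions, ideally made with different guides. Agreement between them argues against off-target or junction effects.

- Inject Cas9 protein with two guides flanking the region, within one exon if possible and clear of splice sites and the nuclear localisation signal. Favour cuts with microhomologies that predict in-frame repair.
- Screen sperm or embryos from roughly 20 to 30 founders before raising families, since only about a third of random junctions preserve the frame.
- Check splicing, protein abundance and paralogue expression. The heterozygous phenotype suggests dosage sensitivity, so an unstable protein could mimic loss of the region's function. Conversely, if the region helps repress its own gene, extra mutant protein could hide part of the defect.
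- Outcross twice, then score homozygotes blind against wild-type siblings, using null heterozygotes and homozygotes as benchmarks.

If the effect is weak, cross the deletion to the existing null, or disrupt the paralogue in injected embryos. Neither needs another permanent line. Make the null cross too if protein is raised, even with a clear phenotype, and base your estimate on the mutant genotype nearest wild-type protein levels. If the transcript is maternally supplied, examine offspring of homozygous mothers before calling the region dispensable.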